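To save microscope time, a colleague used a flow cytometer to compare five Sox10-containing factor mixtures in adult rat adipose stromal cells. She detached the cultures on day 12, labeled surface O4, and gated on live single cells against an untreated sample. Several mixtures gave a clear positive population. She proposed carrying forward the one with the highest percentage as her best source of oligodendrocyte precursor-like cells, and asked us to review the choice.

Her gate cannot establish conversion, because Sox10 alone induces O4 and proliferation. Day 12 also precedes the first converted cells, which take three to four weeks. She should fix attached cultures at four and six weeks and stain myelin-associated glycoprotein (MAG), which appears early in conversion and is absent beforehand. MBP, MOG, CNPase and O1 are already present. With a threshold from vector-only wells, she should rank by 100 × MAG-positive cells with small somata and branched processes / intact nuclei, against Sox10 alone. Detachment destroys those shapes, so this needs imaging.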